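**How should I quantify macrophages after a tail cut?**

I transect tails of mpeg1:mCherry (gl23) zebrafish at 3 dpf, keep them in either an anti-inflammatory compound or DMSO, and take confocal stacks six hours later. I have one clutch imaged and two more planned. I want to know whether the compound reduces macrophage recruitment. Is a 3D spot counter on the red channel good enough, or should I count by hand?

**Best answer**

Either way you will overcount, because gl23 also labels some neutrophils. At this timepoint they can inflate a macrophage count by roughly a third, so a compound that blocks only neutrophils could appear to affect macrophages.

For your next clutches, cross to mpx:GFP (i114) and keep larvae with both reporters. Image both channels through the whole tail, using single-transgenic siblings to set thresholds and check bleed-through. Between the caudal vascular loop and the cut, score cells slice by slice as red-only (R), green-only (G) or double-positive (D). A D cell must have both colors filling one outline. Split overlapping cells, and leave red cells with only green inclusions in R.

**Your macrophage count is R, and your neutrophil count is G + D.**

Report D/(R + G + D) for both compound and DMSO. Expect around one in seven in controls, but that estimate comes from one laboratory and varies with lines and injury. Don't rescale your first clutch by a fixed factor, since the compound may change D itself. Confirm any important effect with a csf1r reporter, excluding pigment cells.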